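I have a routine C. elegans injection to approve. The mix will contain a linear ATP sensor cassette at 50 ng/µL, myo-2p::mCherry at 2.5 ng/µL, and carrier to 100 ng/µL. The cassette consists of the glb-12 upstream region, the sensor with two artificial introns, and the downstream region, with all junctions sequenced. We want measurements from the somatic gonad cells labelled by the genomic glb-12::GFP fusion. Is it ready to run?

Laying the two constructs side by side, I see that the one defining our target contains the body of the gene, and the one we'd inject doesn't. A gene's body can carry switches for particular tissues as well as encoding a protein. Sequencing won't flag their loss, since it only confirms that we built what we drew.

What we've left out here is the native introns. We would get apparently good transgenic lines and lose the whole round on finding no usable sensor in the gonad.

The mix needs amending, then. With glb-12, the flanks work in the somatic gonad only if its own introns accompany them, and artificial ones can't stand in. They can be supplied separately, probably because co-injected molecules become linked in the array.

I'll prepare purified PCR fragments of intron 1, introns 2 and 3 together, and intron 4. The working range is 2–6 ng/µL each, so I'll use 4. With cassette and marker unchanged, carrier drops from 47.5 to 35.5 ng/µL. I'll check ten or more animals from several lines, and measure ATP only in those clearly expressing in the somatic gonad.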